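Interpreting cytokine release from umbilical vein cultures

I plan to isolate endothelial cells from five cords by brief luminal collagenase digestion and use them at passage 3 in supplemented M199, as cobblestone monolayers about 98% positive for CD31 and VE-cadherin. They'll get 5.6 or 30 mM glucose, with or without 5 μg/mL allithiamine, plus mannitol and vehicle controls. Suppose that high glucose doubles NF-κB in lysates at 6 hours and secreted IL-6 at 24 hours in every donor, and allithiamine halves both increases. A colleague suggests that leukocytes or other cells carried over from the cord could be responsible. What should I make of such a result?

The colleague's suggestion can be weighed by asking how much work the other cells would have to do. Brief luminal digestion releases mainly endothelium. Blood cells are largely removed by washing and medium changes, and adherent monocytes scarcely divide, so they are diluted over three passages. Monocytes can express CD31, but they lack VE-cadherin. Smooth muscle cells and fibroblasts can persist and make IL-6, but substantial overgrowth would be inconsistent with cobblestone monolayers that are 98% positive for both markers.

At most, about 2% of the cells are therefore candidates. To double the total signal by themselves, each would have to add roughly 50 times the baseline output of an average cell. Strongly activated monocytes can be prolific IL-6 producers, so this is conceivable for secretion alone, but glucose is a mild stimulus and few monocytes should remain. It is much less credible for NF-κB in a lysate, where each cell contributes a limited pool of protein. Rare leukocytes could instead activate their neighbours through IL-1 or TNF, but enough would have to survive in all five independent isolates to give a similar response. Variable carryover would more likely produce erratic results, while endothelial cells are themselves well able to activate NF-κB and secrete IL-6.

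The other relevant possibility is that the extra 24.4 mM of solute acts osmotically. This modest increase is directly tested by mannitol, which would have to reproduce much of the rise to change the interpretation.

With mannitol and vehicle controls near baseline, the result should be read as an endothelial response: high glucose increases NF-κB and IL-6 release, and allithiamine attenuates both, from about twofold to about 1.5-fold. Carryover is an unlikely explanation, and further purification is unnecessary. The parallel changes are consistent with NF-κB driving IL-6, although they do not prove that link or identify how allithiamine acts.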